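Preparing a sample can remove its most weakly held parts, and we then mistake the loss for biology.

Take the kinase aPKC, captured on beads while stalled on its substrate. Isolation probably empties it of bound ADP. Added ATP then releases the kinase unaided, and regulators that appear to work by hastening ADP's departure look unimportant.

Or take Toxoplasma cysts stained with mild detergent in every buffer. The detergent extracts a membrane protein from the rim of older cysts, so the protein seems to migrate inward with age. In both cases, handling changes what we meant to observe.

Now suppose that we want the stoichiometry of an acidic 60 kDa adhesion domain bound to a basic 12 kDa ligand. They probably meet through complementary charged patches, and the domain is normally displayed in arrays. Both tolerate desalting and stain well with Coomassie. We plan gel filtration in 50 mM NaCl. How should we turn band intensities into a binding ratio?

Our ligand is as exposed to loss as the ADP or the rim protein. Salt masks its attraction, and the column may carry it away from its partner. The ratio would then err low, perhaps to zero, however careful the densitometry.

Analogy cannot tell us how little salt to use. Experience, limited to one pair, says that a complex active in medium can survive 5 mM NaCl yet mostly fail at 10 mM. So dialyse and run in 20 mM HEPES, 5 mM NaCl, pH 7.2, with twofold excess ligand. Let free ligand stick to the resin, and never count missing protein as bound. Establish co-elution on a gel, then check it without resin by native mass spectrometry near 5 mM ammonium acetate, and read your ratio from the masses.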